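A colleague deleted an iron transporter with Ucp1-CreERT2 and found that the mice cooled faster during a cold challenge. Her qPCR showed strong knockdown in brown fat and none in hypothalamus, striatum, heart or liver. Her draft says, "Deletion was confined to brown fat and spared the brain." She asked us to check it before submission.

Two negative regions cannot clear the brain. This driver can recombine in a small fraction of choroid plexus cells, which even a longer organ list would probably omit. She should limit her claim to the tissues tested and name the plexus as a described, unexamined exception. The evidence is one qualitative reporter observation, so her gene may be intact there. To find out, she should cross the driver to Rosa26-tdTomato, induce identically and survey organs broadly, including intact ventricles. Only then should she choose sites to dissect and test for her recombined allele.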